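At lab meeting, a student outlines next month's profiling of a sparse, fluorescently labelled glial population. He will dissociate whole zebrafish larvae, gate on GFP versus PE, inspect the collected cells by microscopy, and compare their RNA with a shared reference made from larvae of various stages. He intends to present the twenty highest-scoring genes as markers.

Those twenty could belong to another organ. Even with that gate and inspection, one accessory-cell reporter gives pancreatic enzymes first and some authentic markers beyond rank 100. Whether the blame lies with co-sorted pancreas or with carry-over against younger fish is unsettled. He should compare elastase 2 by qPCR across his sort, same-age larvae and the shared reference, trying a cleaner sort if enrichment survives age matching. We advise using same-age RNA, annotating hits by tissue, sampling through rank 150 at least, and presenting only genes that whole-mount in situ hybridization shows in his glia.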